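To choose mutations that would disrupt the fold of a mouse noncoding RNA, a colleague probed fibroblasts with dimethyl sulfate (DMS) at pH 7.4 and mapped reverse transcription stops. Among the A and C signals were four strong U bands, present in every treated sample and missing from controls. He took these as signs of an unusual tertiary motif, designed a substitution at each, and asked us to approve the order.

Choosing structural mutants straight from reactive uridines assumes that folding caused the bands, but in cellular RNA they may mark pseudouridines. A substitution could then remove a modification, and its effect would be wrongly blamed on structure. Before ordering, he should keep the bands in his profile and test all four sites, since support for this link varies between laboratories. He should treat RNA unexposed to DMS with the carbodiimide CMCT, reverse ordinary adducts in alkali, and map stops beside a control lacking CMCT. Positive sites are probably pseudouridines, while negative ones remain candidates for unusual folding.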